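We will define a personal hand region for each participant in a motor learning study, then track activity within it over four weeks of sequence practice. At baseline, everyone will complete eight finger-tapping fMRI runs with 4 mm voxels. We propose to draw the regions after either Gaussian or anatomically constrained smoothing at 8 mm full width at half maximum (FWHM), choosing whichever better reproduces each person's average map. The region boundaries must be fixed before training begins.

A quick two-way comparison could select regions less faithful than unsmoothed data would give. At this resolution and 6–12 mm FWHM, constrained smoothing beats a Gaussian, yet both lose to no smoothing on Dice overlap and absolute error. That applies to uncorrected maps against an unsmoothed average containing the scored runs, a reference that may favor less smoothing.

We will therefore score unsmoothed maps alongside both methods at 3, 6, 9 and 12 mm. Each run will be compared with the unsmoothed average of the other seven. Dice will be primary because we need boundaries.

The constrained method also averages fewer voxels at equal FWHM, which could account for some of its lead. We will smooth white noise on each participant's grid, narrow the Gaussian until the remaining gray-matter variances agree, and rescore. Because fMRI noise is spatially correlated, this match is approximate.

We will use constrained smoothing only at a width where it beats both the matched Gaussian and no smoothing. Otherwise, we will draw regions with whichever of those two has the higher Dice.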